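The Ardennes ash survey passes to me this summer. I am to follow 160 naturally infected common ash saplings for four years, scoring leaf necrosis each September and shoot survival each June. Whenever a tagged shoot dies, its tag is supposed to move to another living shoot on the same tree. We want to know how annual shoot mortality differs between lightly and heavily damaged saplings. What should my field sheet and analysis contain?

I need to think about where those tags will end up. On a badly damaged sapling, the handiest living shoot could well be a collar sprout. I would have expected it to be as sick as its tree, yet common ash shoots with over 20 leaves show less necrosis and die much less often by the next growing season. Only a modest, unmatched set of shoots backs that up, but I will act on it, since pooling could pull down mortality in my worst class.

Tags, including replacements, will go on the terminal shoots of two reachable lower branches. Damage class will come from a separate crown score every year.

My September columns will be total leaves, leaves with lesions and leaf scars. The June column will allow living, dead, or missing for girdling below the annual shoot.

I will start with a cutoff of 20 leaves and compare classes using only shoots at or below it. A second table will declare the excluded shoots and give their share, necrosis and mortality.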